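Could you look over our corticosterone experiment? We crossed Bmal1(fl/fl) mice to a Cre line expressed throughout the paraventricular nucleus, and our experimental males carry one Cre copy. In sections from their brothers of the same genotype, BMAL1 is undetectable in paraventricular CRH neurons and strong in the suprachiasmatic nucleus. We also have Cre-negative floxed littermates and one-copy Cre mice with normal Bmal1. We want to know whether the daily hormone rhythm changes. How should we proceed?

Go ahead with the mice you have. Cre dosage matters when one copy leaves the target protein behind. That can happen with Crh-IRES-Cre and floxed Bmal1, where normal corticosterone rhythms can reflect failed deletion, and the remedy is two copies plus homozygous Cre-only controls. Experience differs between labs, so each driver and allele pair needs checking by staining. Your sections already show that one copy removes BMAL1 from the relevant cells. A second would add breeding time and possible side effects for no benefit.

1. Keep crossing one-copy floxed mice to Cre-negative floxed mice, which gives about half knockouts and half littermate controls. Genotype every animal.

2. Include your one-copy Cre-only mice to reveal effects of the driver. Pool the two control groups only if both retain BMAL1 and have similar rhythms.

3. Habituate the animals to the collection cages for a week, then give them a day of darkness. Keep them dark throughout sampling, since a light cycle can drive rhythmic activity in CRH neurons that lack BMAL1.

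4. Collect feces in four-hour bins for three days and assay corticosterone, spreading the genotypes across plates.

5. For each mouse and day, divide mean corticosterone at circadian times 10–18 by the mean at 22–6, with 12 as subjective dusk. Compare this relative amplitude between genotypes, treating the mouse as the experimental unit.

6. Find each mouse's daily peak times and assess their clustering with a Rayleigh test. A group average can look flat merely because individuals peak at different hours. Controls should peak in the early subjective night.

Read the outcome in the usual way. Normal rhythms would be real evidence that BMAL1 in these cells is unnecessary under your conditions. Altered rhythms would implicate the cells your driver reaches, which include more than CRH neurons, so a narrower claim would need a more targeted manipulation.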